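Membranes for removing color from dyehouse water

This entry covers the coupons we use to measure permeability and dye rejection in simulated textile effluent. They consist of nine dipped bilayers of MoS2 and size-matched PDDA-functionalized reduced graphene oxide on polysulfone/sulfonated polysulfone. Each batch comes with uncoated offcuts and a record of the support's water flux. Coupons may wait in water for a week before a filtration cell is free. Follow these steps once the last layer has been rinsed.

1. Dry the coupons for 10 minutes at 60 °C before putting them in storage water. Although constant wetness preserves flow, it can let the coating slough off, and dye would then pass through the exposed support.
2. Move them into water as soon as the time is up. A support that dries through loses its permeability, while this short treatment should leave the membrane with around four fifths.
3. Soak one undried coupon in a separate jar, and compare it with the others for loose film and pale patches. The recipe rests on limited visual evidence, so use the least drying that stops peeling in our batches.
4. Record volume/(area × time × pressure) for coupons and offcuts, both dried and undried. The offcuts show how much permeability the support itself loses, and further loss suggests restacked MoS2.
5. Check steady-state polyethylene glycol rejection before and after the wait. Fast flow does not prove that a coating is whole, and adsorption can inflate early dye removal.
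6. Inspect any faded coupon for missing film first, because detachment is easily mistaken for oxidation.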